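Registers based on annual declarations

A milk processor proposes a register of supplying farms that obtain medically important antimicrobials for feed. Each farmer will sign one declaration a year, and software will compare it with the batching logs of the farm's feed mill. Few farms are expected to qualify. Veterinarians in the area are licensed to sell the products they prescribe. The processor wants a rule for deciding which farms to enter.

Batching logs contain only drugs that pass through a mill, and premixes sold by a veterinarian do not. Nor does a farmer's matching statement show that the logs are complete. Among Québec dairy herds, mill invoices and one-off interviews can coincide while both omit buyers, and the interviews' failure is unexplained. Whether signed declarations do better must be checked locally.

The register should therefore draw on prescriptions and premix sales from every practice serving each farm, including handwritten prescriptions and earlier ones still in effect. Farm by farm, each prescription is resolved into a mill delivery, a veterinary sale or no purchase. Deliveries are also checked in reverse, since a few lack a valid prescription. Ionophores are examined separately, as pooling would obscure the missing farms.

The rule is to enter any farm with a purchase or declared use in any source, noting unfilled prescriptions elsewhere. If veterinary records add buyers, the processor should keep collecting them. If it cannot obtain them, it should state the register's total as a minimum.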